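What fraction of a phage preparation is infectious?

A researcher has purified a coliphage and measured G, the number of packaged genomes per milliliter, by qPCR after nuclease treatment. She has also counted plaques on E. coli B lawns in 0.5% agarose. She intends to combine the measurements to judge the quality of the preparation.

Dividing immediately could make sound particles look defective. Plating v milliliters at dilution d from infectious concentration T yields, on average, N = fTvd plaques, where f is the fraction becoming visible. The apparent infectious fraction is therefore N/(vdG) = fT/G.

Gels of 0.5–0.75% can reduce f severalfold. Even dilute agarose can halve plaque width and lower f relative to equally dilute agar.

Since T is fixed, rising counts mean rising f. Replate in 0.3% agar, bracketed by 0.2% and 0.5%, and use the plateau count. Because f may remain below one, report a lower bound.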